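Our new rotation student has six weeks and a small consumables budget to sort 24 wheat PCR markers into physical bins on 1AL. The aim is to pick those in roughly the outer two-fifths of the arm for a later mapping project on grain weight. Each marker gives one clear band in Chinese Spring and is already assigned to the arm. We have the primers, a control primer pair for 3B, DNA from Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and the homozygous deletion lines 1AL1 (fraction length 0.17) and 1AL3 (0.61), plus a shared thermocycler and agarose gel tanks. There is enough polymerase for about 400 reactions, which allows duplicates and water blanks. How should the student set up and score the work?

We want markers beyond the 0.61 breakpoint, so our targets will be those missing from both deletion lines. That means selecting on absent bands, which failed PCR would also give us. Could we tell the difference? Chinese Spring shows that each marker's mix worked, the 3B pair shows that each DNA amplifies, and duplicates make a chance dropout unlikely to become a call. Poor 1AL3 DNA would be the most misleading fault, since it would make middle markers look distal, but it should also show up with the 3B primers.

Might a band come from 1B or 1D and hide a deletion? The markers are already assigned to 1AL, and any such product would persist in the nullisomic-tetrasomic and ditelosomic lines, so we would see it. Swapped deletion DNAs would give bands in 1AL1 that are missing from 1AL3, which nested terminal deletions should not produce. An unrecognized rearrangement remains possible, but we have no particular reason to suspect one. Fraction lengths are approximate, though 0.61 is close enough for roughly the outer two-fifths.

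The budget also works. Five DNAs and a water blank, in duplicate for 24 markers, take 288 reactions. Running the 3B pair on the same set in each of four batches adds 48, leaving about 60 for repeats.

We can go ahead as planned, keeping each marker's samples together in one run and on one gel. The student should score a marker when duplicates agree, Chinese Spring and the 3B controls amplify, and water, nullisomic 1A-tetrasomic 1D and ditelosomic 1AS lack the marker band. A band in both deletion lines places it between the centromere and 0.17, while a band in 1AL3 alone places it between 0.17 and 0.61. Anything inconsistent gets repeated. Markers absent from both lie beyond 0.61 and go forward to the grain weight project.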